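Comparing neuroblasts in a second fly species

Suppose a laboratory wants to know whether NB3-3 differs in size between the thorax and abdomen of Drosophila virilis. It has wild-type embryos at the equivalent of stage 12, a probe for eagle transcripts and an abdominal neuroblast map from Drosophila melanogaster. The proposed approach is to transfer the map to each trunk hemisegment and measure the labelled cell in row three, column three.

Stain for Msh as well as eagle, and count the labelled neuroblasts separately in thorax and abdomen before transferring any names. The reason comes from D. melanogaster. At stage 12, its thoracic hemisegments have five Eagle-positive neuroblasts and its abdominal ones have four. The extra cell is Msh-positive and occupies row three, column three, while NB3-3 lies one place more laterally and is Msh-negative. Eagle labels both. A comparison by position in that species therefore measures two different stem cells and can pass off their difference as regional variation in one.

That arrangement is known for D. melanogaster, so in D. virilis it should be checked as the cells are scored.

1. Choose embryos in which all neuroblasts have formed, and work in the thorax and typical abdominal segments. Avoid late embryos, since in D. melanogaster the thoracic count falls when NB6-4 and NB7-3 die.
2. Detect eagle and Msh together, adding Deadpan to separate neuroblasts from their progeny.
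3. Count the eagle-positive cells in each region and set aside the rear pair, corresponding to NB6-4 and NB7-3. Include abdominal NB6-4 in the count, although in D. melanogaster it is a glial precursor.
4. Look among the rest for an Msh-negative neuroblast. This is the candidate NB3-3.
5. In the thorax, look immediately medial to it for a neuroblast with both markers, corresponding to the extra cell. A cell with both markers on the lateral side corresponds to NB2-4, which is expected in both regions.
6. Within one embryo, compare Msh in the cells that the transferred map calls NB3-3 in T3 and A1. If only the T3 cell is positive, reject the positional match.

Record markers and neighbours beside every name. Where the staining shows the D. melanogaster arrangement, make the size comparison between the Msh-negative cells, taking the thoracic one from just lateral to the extra neuroblast.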